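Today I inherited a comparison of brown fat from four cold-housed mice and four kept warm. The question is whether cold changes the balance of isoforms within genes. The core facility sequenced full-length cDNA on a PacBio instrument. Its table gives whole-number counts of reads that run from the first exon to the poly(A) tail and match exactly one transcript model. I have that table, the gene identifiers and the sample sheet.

Would these counts need dividing by quantification overdispersion? That helps edgeR, limma and DEXSeq when reads fit several isoforms, although it barely helps DRIMSeq and hurts satuRn. Here every counted read identifies one transcript, so there is no assignment variance to remove. I'll use the table as it stands, running filterByExpr, normLibSizes, glmQLFit and current edgeR's diffSplice, since satuRn would probably find little with four per group. Labs disagree somewhat on how these tools compare, so I'll look for a flat t-test P-value histogram with any excess confined near zero.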